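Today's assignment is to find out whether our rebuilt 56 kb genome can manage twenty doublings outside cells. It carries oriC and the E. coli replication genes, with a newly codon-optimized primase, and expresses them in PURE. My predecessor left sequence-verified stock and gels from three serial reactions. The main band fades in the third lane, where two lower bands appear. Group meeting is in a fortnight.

Those lower bands look like deletion circles feeding on shared enzymes. It would be easy to declare bulk propagation hopeless, but that treats their formation rate as fixed. If they come from breakage and religation, as seems likely, crowding may cut off the supply.

I must go back to the verified stock, because nothing shows that crowding clears small circles already present. The key change is dextran 200,000 at 8% (w/v) on both sides of the dialysis membrane, from the first passage onward. I will retain the ter sites, Tus and cleanup enzymes, and repeat the old conditions in parallel for three passages or more.

Each passage gets 50 pM template and nine hours of shaking at 37°C. I will divide full-length supercoiled yield by input, then dilute the crude reaction by that number into fresh mix. Doublings add as log2 of each gain, so four passages would suffice if each gave 32-fold.

Support for this is limited to short series. Before claiming success, I want steady gains, no growing lower bands and a final sequence.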